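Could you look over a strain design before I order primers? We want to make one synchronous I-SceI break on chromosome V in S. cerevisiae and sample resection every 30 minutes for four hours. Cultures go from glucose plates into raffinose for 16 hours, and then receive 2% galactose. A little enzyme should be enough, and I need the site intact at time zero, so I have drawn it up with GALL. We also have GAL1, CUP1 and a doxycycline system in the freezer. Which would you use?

I would use full-length GAL1, integrated once. The deciding property is expression during those 16 hours in raffinose, and low induced output does not predict it.

GALL reaches only about a fiftieth of GAL1's induced level, yet it has clear basal activity in raffinose, where GAL1 is very tight. Without glucose, Mig1 no longer helps, and silence depends on Gal80 inhibiting Gal4. Full inhibition takes two neighboring Gal4 sites, and the loss of one probably explains GALL's leak. You would risk early cutting followed by a feeble, unsteady induction that fades after roughly 90 minutes. Expect your other options to be leakier still, at around 1% of induced GAL1 for doxycycline control and more for CUP1.

These rankings come from fluorescent reporters and can shift with strain and construct, so here is how to confirm the choice.

1. Put each candidate in front of the same stable fluorescent protein, and confirm single-copy integration. Leave off any degron, which would conceal faint expression.
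2. Read the strains at steady state in every medium they will meet before induction, above all your raffinose medium. Subtract the reading of a reporter-free strain grown alongside in each.
3. Divide each corrected uninduced value by the corrected value for fully induced GAL1. This is the leak to rank them by.
4. Image destabilized versions through induction and shutoff. Among those that respond quickly, strongly and evenly enough for half-hour sampling, keep the least leaky.
5. Keep the finished nuclease strain on glucose. Measure the fraction of sites cut or already altered by repair after the preculture, and again at four hours in a flask given no galactose. Even invisible expression can cause occasional permanent changes.

If that background is too high, cut down the raffinose time or add a separate control over nuclease activity. If induced GAL1 supplies too much enzyme, test a briefer pulse or a destabilized I-SceI.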